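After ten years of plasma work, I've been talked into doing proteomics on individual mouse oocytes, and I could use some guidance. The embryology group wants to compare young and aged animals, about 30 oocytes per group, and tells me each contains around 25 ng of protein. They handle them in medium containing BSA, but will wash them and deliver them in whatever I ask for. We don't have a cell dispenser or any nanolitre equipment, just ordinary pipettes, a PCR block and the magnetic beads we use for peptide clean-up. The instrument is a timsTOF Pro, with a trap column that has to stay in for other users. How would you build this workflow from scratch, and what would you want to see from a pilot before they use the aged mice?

I'd use a one-pot digest, skip the beads and let the trap desalt. Have each oocyte washed three times in protein-free PBS and delivered in about 1 µL in a low-bind plate, frozen.

Add 3 µL of 0.05% dodecyl maltoside in 100 mM TEAB, heat at 70 °C for 20 minutes, cool, and add 5 ng trypsin/Lys-C in 1 µL. Digest sealed for three hours at 37 °C with the lid heated. Acidify and inject from the well, using a 30-minute diaPASEF gradient.

Pilot ten young oocytes, final-wash blanks and 10 ng HeLa. I'd want roughly 1,000 proteins or more each, median CVs below 30%, little BSA and nearly empty blanks. If BSA dominates, add washes. If you do need carboxylate bead clean-up, adding 0.01 to 0.1% mixed-length polyethylene glycol before binding may limit adsorption losses. Test it on the HeLa first, watching for polymer carryover.

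Use at least five mice per group, randomised across batches, because the mouse is your replicate.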